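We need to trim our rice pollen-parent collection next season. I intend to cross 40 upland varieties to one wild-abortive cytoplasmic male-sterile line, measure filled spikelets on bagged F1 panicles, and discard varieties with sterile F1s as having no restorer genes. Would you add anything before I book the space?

Book room for one more generation. In wheat with Aegilops kotschyi cytoplasm, some nearly sterile F1s yield normally restored backcross plants with no increase in restorer dose. Rice may or may not follow suit, so check before discarding anything. Cross the sterile F1s with your maintainer and score large families individually under bags, alongside one-copy restorer, sterile and normal-cytoplasm checks. Give families that remain barren another backcross, and their parents a second tester. Retain varieties whose descendants recover, but assign them to a hybrid only when that specific F1 proves fertile.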